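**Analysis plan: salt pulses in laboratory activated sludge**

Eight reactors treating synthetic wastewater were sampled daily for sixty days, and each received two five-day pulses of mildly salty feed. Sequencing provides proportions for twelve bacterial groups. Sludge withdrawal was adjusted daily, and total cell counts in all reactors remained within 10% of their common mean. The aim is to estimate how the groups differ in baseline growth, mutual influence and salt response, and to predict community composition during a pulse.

The conventional first choice is a Lotka-Volterra model fitted to log-ratios, and we will adopt it unchanged. Its growth terms become suspect when mean-scaled load has a variance of roughly 1 or greater, at which point they may cease to match an absolute fit although interaction and perturbation terms largely still do. Counts within 10% of the mean imply a variance no greater than 0.01. The constant-load assumption is therefore met, and all three parameter classes will be reported.

Proportions will be smoothed as (p + ε)/(1 + 12ε), with ε = 0.001. The reference will be the consistently detected group with the least variable Δlog p/Δt. Log-ratio changes per day will be regressed on prior composition and salt status, with the intercept estimating relative growth. Each parameter class will receive its own ridge penalty, selected by withholding one reactor at a time.

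Predictions for withheld reactors will be scored against a no-change baseline. Estimates will be labelled as contrasts with the reference, and salt effects will be rebased by subtraction to the group most stable during the pulses.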